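Measuring the dye in a batch of virus-like particles is meant to show how well their surfaces have been labelled. However, membrane vesicles from the producing cells come through the same purification and can capture almost all the label, probably because their proteins differ. The batch average then greatly exaggerates success.

Subtracting urine from fluid drunk is meant to show how much water an athlete keeps. With concentrated milk drinks, unabsorbed carbohydrate holds water in the bowel, and this later leaves in stool. The calculation records it as retained.

Both methods assign a sum to just one of its terms.

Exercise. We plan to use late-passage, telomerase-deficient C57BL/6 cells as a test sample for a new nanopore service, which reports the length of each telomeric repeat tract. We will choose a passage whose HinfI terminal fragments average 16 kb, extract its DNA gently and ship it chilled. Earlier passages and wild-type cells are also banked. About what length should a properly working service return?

Solution. The reference figure is itself a sum, so it will exceed any single term by the size of the others. The repeats correspond to the labelled particles or the absorbed water. The subtelomeric DNA on each fragment corresponds to the vesicles or the stool. Anyone expecting 16 kb would wrongly accuse the service of truncating telomeres.

The analogies give only the direction. The size is a known property of this background, whose HinfI fragments carry roughly 10 kb of nontelomeric DNA. Expect around 6 kb, much less than human cells with an identical smear would give.

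To sharpen that benchmark, run equal amounts of digested DNA from the banked cells and the test passage on one pulsed-field gel. Fit mean fragment length against total telomeric signal and take the intercept at zero signal. Judge the service against 16 kb minus that intercept, allowing for the fit's uncertainty and for any difference between a mean and a sequenced median.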